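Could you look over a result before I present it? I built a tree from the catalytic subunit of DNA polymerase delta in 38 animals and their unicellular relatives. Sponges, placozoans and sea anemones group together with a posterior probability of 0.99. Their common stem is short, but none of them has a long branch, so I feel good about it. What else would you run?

Those short branches need checking. Conservative sequences can end up together just because their faster relatives were drawn away.

Score every taxon in two ways that ignore your tree: unique substitutions in otherwise conserved columns, and how often it attracts random sequences added singly under parsimony. Use 100, discard branches attracting five or more, and rescore for around four rounds to uncover moderately fast lineages, relying on ranks toward the end.

If picking the slowest taxa recreates your clade, present it as unresolved despite the 0.99. This check cannot disprove the relationship.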